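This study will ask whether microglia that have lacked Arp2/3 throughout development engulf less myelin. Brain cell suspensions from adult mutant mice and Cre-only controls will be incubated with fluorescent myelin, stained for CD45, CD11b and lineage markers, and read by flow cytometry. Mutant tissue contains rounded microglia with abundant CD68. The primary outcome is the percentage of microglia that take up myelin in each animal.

The denominator will comprise live, single CD45-low cells negative for CD3, CD19, Ly6C and Ly6G, with no initial CD11b threshold. Despite their reactive appearance, these mutants' microglia can remain CD45-low while a subset loses much of its CD11b, so conventional gating could measure uptake only in the least altered cells. Because support for this split is limited, we will inspect the complete CD11b distribution against a fluorescence-minus-one control. If it divides, we will report each animal's low/(low + high) fraction and its uptake in both populations, separately and combined.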